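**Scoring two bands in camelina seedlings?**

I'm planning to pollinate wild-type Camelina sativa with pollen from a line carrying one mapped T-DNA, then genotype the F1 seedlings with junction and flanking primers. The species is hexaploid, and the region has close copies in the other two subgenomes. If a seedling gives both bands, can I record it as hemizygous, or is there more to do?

**Best answer:** You can. Two bands mislead when a polyploid is homozygous for the insertion and the flanking primers, having no intact target, amplify a related locus of the same size. That is a concern in selfed families, where you may need to sequence a plant's own flanking band.

Your seedlings come directly from a cross to wild type, so each inherits an intact allele from the seed parent. None can be homozygous for the T-DNA. Skip the sequencing and record every junction-positive seedling as hemizygous.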